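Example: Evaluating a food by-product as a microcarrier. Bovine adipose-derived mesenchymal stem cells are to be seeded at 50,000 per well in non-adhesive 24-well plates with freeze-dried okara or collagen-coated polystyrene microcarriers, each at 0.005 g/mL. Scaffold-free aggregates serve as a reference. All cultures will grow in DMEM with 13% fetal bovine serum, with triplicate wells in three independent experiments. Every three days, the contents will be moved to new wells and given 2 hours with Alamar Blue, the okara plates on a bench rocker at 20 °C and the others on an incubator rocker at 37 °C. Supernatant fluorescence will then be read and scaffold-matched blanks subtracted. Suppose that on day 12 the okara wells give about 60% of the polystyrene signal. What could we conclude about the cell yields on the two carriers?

Alamar Blue reports how much resazurin the cells reduce during the incubation, so signal tracks cell number only if the rate per cell is comparable. Here the okara cells are assayed at 20 °C and the polystyrene cells at 37 °C. If metabolism roughly doubles per 10 °C, that gap would slow reduction about threefold. The plates may start warm and cool gradually, so a rough allowance is 1.5- to threefold. A factor of only 1.7 would explain your entire difference. Bicarbonate-buffered DMEM also turns alkaline outside a CO2 incubator, adding another difference between the groups. Cell-free blanks correct none of this, and all three experiments would reproduce the same bias.

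Okara could also retain some of the fluorescent product, resorufin, lowering the supernatant signal. Matched blanks remove background but cannot reveal that loss. At 5 mg/mL I would expect it to matter less than temperature, and you can check it by incubating pre-reduced dye with each carrier.

The repeated spells on the bench might also slow growth itself. Two hours every three days is only about 3% of the culture time, so any effect is probably modest compared with cooling the cells during the measurement.

You therefore could not conclude that okara yields 60% as many cells, or even that it yields fewer. Allowing for temperature, the result would fit roughly 0.9 to 1.8 times the polystyrene yield, making similar or higher yield plausible, though that estimate is too loose to use as a correction. Run every group on the same rocker at 37 °C under CO2 with prewarmed reagent, and confirm day 12 yields by nuclei counts or a DNA assay, with okara-only controls for soybean material and a known cell spike to check recovery.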